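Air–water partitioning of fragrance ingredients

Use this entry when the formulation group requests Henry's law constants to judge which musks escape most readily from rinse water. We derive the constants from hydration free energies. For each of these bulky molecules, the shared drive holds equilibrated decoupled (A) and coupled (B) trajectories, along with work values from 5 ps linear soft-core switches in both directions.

1. Rerun the switches with enveloping distribution sampling, retaining soft-core: U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT. Linear insertion expels water late and irreversibly, and a 6 kJ/mol error shifts a room-temperature constant roughly tenfold.
2. Extract each trajectory's mean μ and standard deviation σ of ΔU = U_B − U_A. Use the switching energy definitions, since these statistics calibrate the path.
3. Assign E = (1−λ)μ_A + λμ_B and initially s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). This is the decisive step. Negative s draws ΔU toward the moving offset and clears water early, whereas positive s can create barriers.
4. Ramp λ linearly each way. Include the offset's change in the work, because it changes the potential.
5. Confirm that dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, has dropped. Lengthen switches whose forward and negated backward work barely overlap, since the estimate depends on overlap.
6. Add μ_B to the A-to-B Bennett estimate to undo the final offset. The air-to-water concentration ratio is then exp(ΔG_hyd/RT).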